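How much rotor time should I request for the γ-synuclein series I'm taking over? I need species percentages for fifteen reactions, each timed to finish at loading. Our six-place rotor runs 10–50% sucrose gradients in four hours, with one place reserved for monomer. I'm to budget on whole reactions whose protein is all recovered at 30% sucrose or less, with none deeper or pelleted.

Unequal ageing in the queue is no concern, because the finishing times are matched to loading. The schedule does depend on whether one separation can identify everything, since overlapping species get reported as one. With synuclein, dense oligomers can masquerade as fibrils in the 50% layer. Where that layer contains protein, I'd need to pellet and measure fibrils beforehand, using 100,000g for 30 minutes in buffer, and load the oligomer-containing supernatant.

For these reactions, though, the dense layers and pellet are empty. There is nothing there to misassign, so the gradient alone is adequate. Five samples per run makes three runs, and I'll request twelve hours at 113,000g plus handling time. I'll load the reactions whole, take the monomer zone from the control, and report the protein at 20–30% as light oligomer, with no fibrils detected.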